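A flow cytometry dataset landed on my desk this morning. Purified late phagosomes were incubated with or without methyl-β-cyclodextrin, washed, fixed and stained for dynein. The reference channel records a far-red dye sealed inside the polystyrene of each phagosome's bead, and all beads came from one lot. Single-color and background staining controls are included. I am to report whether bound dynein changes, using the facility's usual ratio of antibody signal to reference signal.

First I need to ask whether the treatment can remove the reference, since the fold change I report will be the fraction of dynein kept divided by the fraction of reference kept.

Trouble comes when the reference sits in the membrane. Pulling cholesterol out of late phagosomes can release around half their Rab7 and flotillin while dynein merely spreads out. Dividing by either protein then makes a constant amount of motor look doubled.

My reference is inside solid plastic, beyond the reach of cyclodextrin. It stays with the bead, so the ordinary ratio already measures dynein per phagosome, and I can go ahead.

I will gate on single beads, apply compensation, subtract background staining, and divide dynein fluorescence by far-red fluorescence for each event. Then I will compare treated and untreated medians within each preparation. Labs do not all agree about dynein retention, so this comparison will be my own check. Whatever it shows, I will describe it as motor amount, because even a full complement of dynein does not guarantee transport.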